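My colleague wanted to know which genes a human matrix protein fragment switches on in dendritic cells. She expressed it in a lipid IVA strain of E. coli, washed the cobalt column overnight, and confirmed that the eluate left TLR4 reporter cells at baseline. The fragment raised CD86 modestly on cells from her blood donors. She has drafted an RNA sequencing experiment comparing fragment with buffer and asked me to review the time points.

The time points can wait, because this design could yield the transcriptional response to bacterial contaminants. Neither her strain nor her long wash excludes them, and a TLR4 assay would miss the likely culprits, lipoproteins acting through TLR2.

My main recommendation is to add polymyxin B resin, which can remove much of this activity even from TLR4-silent material. After checking stability and recovery on a small portion, she should rotate the fragment, at 1 mg/ml in phosphate-buffered saline, with 200 µl of washed resin per milligram for 8 hours at room temperature. She should then remove the beads, filter and remeasure the protein.

Since the procedure has had little validation, she needs concentration-matched titrations from before and after treatment on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. Ordinary THP-1 reporters could falsely reassure her, even with an excellent synthetic lipopeptide response. Once her working dose reads like buffer, she can retest CD86 against an identically processed empty-vector preparation. That control belongs in the sequencing experiment too.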